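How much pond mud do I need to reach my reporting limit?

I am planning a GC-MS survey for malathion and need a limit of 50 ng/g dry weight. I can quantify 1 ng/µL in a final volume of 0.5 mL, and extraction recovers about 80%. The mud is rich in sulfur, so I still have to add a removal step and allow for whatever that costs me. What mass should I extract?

Plan on about 15 g dry: 500 ng ÷ (50 ng/g × 0.80 × 0.85).

The 0.85 assumes overnight refrigeration over 10–40 mesh copper granules, activated with concentrated hydrochloric acid and rinsed three times each with ultrapure water, methanol, then dichloromethane. Add them until fresh ones stop tarnishing.

Budgeting for copper's notorious malathion losses would needlessly inflate your sample, because that reputation comes from fine powder. My factor rests on limited evidence in clean solvent, so verify it in spiked mud extract, subtracting native malathion, before fixing the mass.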